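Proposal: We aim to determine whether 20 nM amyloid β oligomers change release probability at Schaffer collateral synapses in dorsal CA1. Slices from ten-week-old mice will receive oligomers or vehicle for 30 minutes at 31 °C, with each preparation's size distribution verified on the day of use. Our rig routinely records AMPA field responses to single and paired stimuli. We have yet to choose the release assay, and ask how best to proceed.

Review: Variable aggregation is the standard objection to amyloid work, but your daily verification answers it. The harder issue is that your handiest assay observes one process by way of another, and the peptide has access to both. An indirect measure is dependable only while the intervening step behaves consistently. Otherwise, that step can erase the signal of interest.

You would naturally look for a falling paired-pulse ratio as evidence of greater release. Yet the intervening AMPA receptors may already be desensitized by oligomers, leaving less for the first pulse to desensitize and so raising the ratio. Enhanced release could then pass for no effect. This interpretation is unreplicated, and blocking desensitization moves control ratios differently in different labs, so it needs checking locally.

Choose FM1-43 unloading or pHluorin imaging as the primary assay, because an unchanged ratio would leave your question open. Allow for either direction, since release can increase around your dose and decrease at 400 nM.

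Use paired recordings as corroboration, with 100 µM cyclothiazide blocking desensitization in both groups, and time-matched slices without it. To examine masking, add cyclothiazide after oligomers or vehicle in separate slices. Subtract the ratio change it causes under oligomers from the change under vehicle, and test that difference directly. Masking predicts a positive value, and is unsupported if the control ratio fails to rise.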